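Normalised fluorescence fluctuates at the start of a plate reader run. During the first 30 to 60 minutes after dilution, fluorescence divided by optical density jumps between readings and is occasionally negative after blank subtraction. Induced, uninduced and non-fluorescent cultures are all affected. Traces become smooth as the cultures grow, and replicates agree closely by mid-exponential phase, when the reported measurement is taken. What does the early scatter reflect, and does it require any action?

The early scatter is ordinary measurement noise, magnified by dividing by a very small number, and it requires no change to the experiment. Just after dilution, both optical density and fluorescence are barely above the blank. Subtraction leaves values similar in size to the reading error, so either can fall below zero and their ratio swings widely. As the cells grow, the same error becomes a negligible fraction of the signal.

The non-fluorescent cultures show the same behaviour, which confirms that it comes from the measurement rather than from reporter expression. Because replicates agree in mid-exponential phase, the reported values are unaffected.

For time-course plots, show the ratio only once the blank-subtracted optical density passes a fixed threshold, applied equally to all wells. About ten times the standard deviation of the blank wells is a sensible choice, often around 0.02 to 0.05. State the cutoff in the methods, and keep negative values in the underlying data, since setting them to zero biases averages upwards.

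The first hour would only need attention if early induction kinetics became the question. In that case, grow the cultures to a reliably measurable density before adding inducer.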